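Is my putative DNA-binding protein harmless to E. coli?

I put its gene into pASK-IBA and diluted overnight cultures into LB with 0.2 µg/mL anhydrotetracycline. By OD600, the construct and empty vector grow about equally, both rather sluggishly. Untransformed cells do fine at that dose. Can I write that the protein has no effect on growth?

Writing that now could bury real inhibition. Adding anhydrotetracycline at dilution can slow empty-vector cells despite sparing untransformed ones, so your baseline may already be depressed.

Regrow both plasmid strains in independent triplicates, withhold inducer until OD600 0.5, and then split each between your usual dose and solvent. The empty vector should now be indifferent to induction. Confirm this, since the timing is not proven for every host, and go later or lower if necessary. If only the induced construct stalls, you have evidence that your protein inhibits growth.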